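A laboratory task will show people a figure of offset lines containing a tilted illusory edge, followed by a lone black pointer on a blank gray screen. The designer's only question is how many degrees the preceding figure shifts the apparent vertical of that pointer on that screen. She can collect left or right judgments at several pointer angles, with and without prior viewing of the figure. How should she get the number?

Measure the pointer on the blank gray screen, both with and without adaptation. This follows from what contributes to each judgment.

Let B be the angle at which an unadapted observer answers left and right equally often on gray. It includes that person's standing bias. Viewing the figure adds a shift A, so the adapted balance point is P = B + A. Fitting the two response curves gives P and B, and subtraction gives A = P − B.

The size of A depends on the test background. A line-induced illusory edge transfers more to a black bar among similar lines without offsets than to one on gray. Someone asking whether illusory and real contours share a mechanism would need that lined condition, because gray could conceal transfer.

The designer, however, asks only about the pointer on a blank field. Any weakening on gray is part of the very quantity she wants, and adding lines would measure a different display. She should counterbalance the blocks, test on gray as planned, and report P − B in degrees.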